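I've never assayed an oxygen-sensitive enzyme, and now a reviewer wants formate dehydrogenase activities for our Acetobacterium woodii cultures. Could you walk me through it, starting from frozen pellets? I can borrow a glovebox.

The simplest route is to follow formate-dependent methyl viologen reduction in crude extract. Move plastics into the glovebox two days ahead, sparge solutions with nitrogen for 30 minutes, and practise on a spare pellet. If yours were harvested in air, compare one with a fresh anaerobic harvest, and regrow if it falls short.

Thaw about 0.3 g inside in 1 mL of 25 mM Tris pH 7.5, 20 mM MgSO₄, 20% glycerol and 2 mM DTT. Bead beat in O-ring tubes for six 30-second bursts, cooling between. Spin sealed at 15,000 g for 10 minutes, keep the supernatant cold and assay that day.

Fill stoppered cuvettes with 1 mL of 100 mM HEPES pH 7 containing 5 mM methyl viologen. Flush with nitrogen, because glovebox hydrogen also drives dye reduction in this organism. At 30 °C, syringe in fresh dilute dithionite until a faint blue persists, showing that oxygen is gone. Inject 5 to 50 µg of protein, record the background at 604 nm, then start with 20 mM sodium formate. Fading blue usually means a leak.

Subtract the background from the initial slope per minute, then divide by 13.9 (the millimolar extinction coefficient), by two (electrons per formate) and by milligrams of protein added to get U/mg. Give the reviewer three independent cultures, a boiled control and evidence that doubling the extract doubles the rate.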